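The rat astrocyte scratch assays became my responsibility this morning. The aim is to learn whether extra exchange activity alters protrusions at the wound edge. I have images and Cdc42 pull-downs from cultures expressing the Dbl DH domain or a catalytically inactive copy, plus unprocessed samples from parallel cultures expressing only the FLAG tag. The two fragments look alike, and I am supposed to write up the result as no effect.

I cannot write that until I have the FLAG baseline. Both fragments might compete for myosin II, which binds and inhibits this GEF family through the DH domain. The astrocytes' own GEFs would then be freed in either culture.

I will run all three conditions together with fresh lysates, equal fragment expression and identical intervals after feeding and scratching. For Cdc42 and Rac1, I want bead signal over input, divided by the FLAG value. Two similar elevations would suggest a noncatalytic effect, while values near one would support the original conclusion.

An elevation would send me to endogenous βPIX immunoprecipitations, using an antibody against a non-DH region, to look for a falling myosin IIB/βPIX ratio. A dish given 50 µM blebbistatin for 30–60 minutes should show what release looks like. Because Cdc42 can itself disrupt binding, I would follow with dominant negative PAK1 and GEF depletion to probe the order.

Published findings disagree, and astrocyte myosin may hold little GEF, so this remains a possibility for me to test.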